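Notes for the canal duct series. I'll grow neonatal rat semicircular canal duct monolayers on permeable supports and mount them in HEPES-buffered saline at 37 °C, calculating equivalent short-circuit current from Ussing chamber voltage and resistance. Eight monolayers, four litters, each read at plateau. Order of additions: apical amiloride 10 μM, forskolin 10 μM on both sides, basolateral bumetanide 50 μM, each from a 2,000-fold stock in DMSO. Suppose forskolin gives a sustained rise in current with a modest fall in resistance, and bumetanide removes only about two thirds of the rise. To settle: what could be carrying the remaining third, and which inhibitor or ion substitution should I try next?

If I ended up misidentifying this current, where would I have gone wrong? DMSO accumulates, but three additions at 0.05% give at most 0.15%, which is very unlikely to sustain a third of the response. The modest resistance fall fits the opening of cAMP-activated channels, and a passive leak between identical solutions generates no current.

Could the block simply be incomplete? Bumetanide at 50 μM is well above its roughly micromolar or lower half-inhibitory concentration for NKCC1, so at plateau I'd expect only a few percent of that transport to survive.

I might also assume bicarbonate secretion too quickly. In nominally bicarbonate-free HEPES, the supply depends on metabolic CO2, which limits it, although it could still support some chloride loading through basolateral anion exchange. Amiloride already makes ENaC an unlikely carrier.

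My best guess is therefore continued chloride secretion through CFTR, supplied by an NKCC1-independent route. I'd next replace chloride with gluconate on both sides, compensating for calcium binding and re-zeroing junction offsets. If the remainder disappears, I'd try basolateral DIDS after bumetanide in normal saline to test anion exchange. If it survives, I'd try acetazolamide for bicarbonate, then apical sodium replacement for amiloride-insensitive cation absorption.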